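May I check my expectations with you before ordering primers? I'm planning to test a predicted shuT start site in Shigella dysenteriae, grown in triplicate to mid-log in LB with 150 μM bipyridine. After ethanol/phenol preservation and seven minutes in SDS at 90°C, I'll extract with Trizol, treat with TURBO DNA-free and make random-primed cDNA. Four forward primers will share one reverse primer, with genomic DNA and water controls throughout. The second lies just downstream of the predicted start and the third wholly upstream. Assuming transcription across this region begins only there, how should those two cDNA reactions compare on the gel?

Let's draw the transcript beginning at the predicted start, with our shared reverse primer inside it. The second forward primer has a site in the resulting cDNA, while the third has none. Both have sites in genomic DNA. Bipyridine should relieve Fur repression, giving us plenty of shuT RNA.

Now suppose we misplace the start although the genomic controls amplify and the water stays blank. The step neither control sees is DNA removal: surviving DNA would give a band with the third primer and mimic a longer transcript. It would have to survive both Trizol partitioning and TURBO DNase in amounts detectable at our cycle number. Traces can appear after heavy cycling, but they are unlikely to rival an induced transcript. A no-reverse-transcriptase reaction from each RNA checks this directly.

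We might also worry that random priming underrepresents the extreme 5′ end. However, reverse transcriptase extends towards that end from primers downstream, and our amplicon is presumably short, so any loss should dim the band at most.

We therefore expect a clear band from the second primer, matching its genomic control in size, and no band from the third, in all three cultures. Both primers should amplify genomic DNA, and water should stay blank. That pattern brackets the start to approximately the interval between the two primers, supporting the prediction without identifying the exact nucleotide. We can order the primers as planned.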